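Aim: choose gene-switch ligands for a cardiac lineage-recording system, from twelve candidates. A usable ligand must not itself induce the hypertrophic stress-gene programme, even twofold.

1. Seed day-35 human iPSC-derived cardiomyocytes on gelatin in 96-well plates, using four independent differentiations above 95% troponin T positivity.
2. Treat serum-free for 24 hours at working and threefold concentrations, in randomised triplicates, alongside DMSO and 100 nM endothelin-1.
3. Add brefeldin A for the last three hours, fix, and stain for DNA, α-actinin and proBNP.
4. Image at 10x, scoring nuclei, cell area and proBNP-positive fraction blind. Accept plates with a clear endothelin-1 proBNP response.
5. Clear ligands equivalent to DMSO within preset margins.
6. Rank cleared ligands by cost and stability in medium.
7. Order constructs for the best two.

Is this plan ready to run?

Because this screen clears ligands on a negative result, I need to know whether one that doubles stress-gene expression could still look like DMSO. Endothelin-1 at 100 nM is a near-maximal stimulus, and its effect on BNP is usually far greater than twofold. A plate could pass that check while being insensitive to the small change that matters here.

The readout makes this plausible. The proBNP-positive fraction counts cells crossing a threshold, so cells already positive can double their content without changing the score, while dim cells can double and remain negative. Day-35 cardiomyocytes are immature and may have appreciable baseline expression. Preset margins do not solve this, because nothing links a margin in positive fraction to a fold change in transcripts. A ligand could also raise NPPA with little change in proBNP. Cell area offers weak backup, since stress genes can rise without measurable growth in 24 hours.

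Other risks trouble me less. Brefeldin A stresses the secretory pathway, but exposure is brief, shared by all wells and needed to retain proBNP. Serum-free treatment removes a stimulus that could mask induction. High purity and α-actinin staining limit confusion from other cell types, and nuclear counts should reveal a ligand that looks quiet because it kills cells. Imaging at 10x is adequate for counting positive cells. The threefold concentration adds some safety, although a weak response that has already plateaued would still escape.

I would make one change before running it: require the leading ligands to pass quantitative RT-PCR for a small stress-gene panel, such as NPPB, NPPA, ACTA1 and ANKRD1, before constructs are ordered. I would use the same doses and differentiations without brefeldin A, and clear a ligand only if its confidence intervals exclude a twofold rise. I am fairly confident that imaging alone leaves a real risk of approving a modest inducer.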